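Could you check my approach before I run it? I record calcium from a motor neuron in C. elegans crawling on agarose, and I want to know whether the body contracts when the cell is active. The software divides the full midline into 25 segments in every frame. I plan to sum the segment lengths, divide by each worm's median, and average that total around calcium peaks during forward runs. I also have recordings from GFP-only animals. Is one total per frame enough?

Yes, it is. Totals become misleading when they sum absolute bend angles, because undulation and turning can change oppositely and cancel. That calls for separating the first two eigenworms, or principal posture components, from the remainder. You are summing lengths along the midline, and exchanging one kind of bend for another does not hide shortening in that measure.

Go ahead with your peak-aligned average. Compare it with the preceding baseline, treat each worm as one replicate, and check the result against time-shifted traces and your GFP-only animals.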